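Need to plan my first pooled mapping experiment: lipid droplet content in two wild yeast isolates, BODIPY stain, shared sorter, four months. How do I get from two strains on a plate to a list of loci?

Cross the isolates, sort the brightest and dimmest haploid progeny, and sequence both pools to find where allele frequencies diverge. Assuming S. cerevisiae, I'd schedule it this way:

- In month one, make stable haploids by deleting HO with drug markers and dissecting, then cross them and check spore viability. Sequence both parents and book the sorter now.
- In month two, prepare random spores, killing unsporulated cells or using a haploid selection marker. Pilot BODIPY 493/503 at about 1 µg/mL on the parents and 50 segregants to confirm repeatable differences. Standardize harvest time, since droplets change greatly with growth phase. Meanwhile, if sporulation is good, put a large, unselected spore population through two more rounds of mating and sporulation. This narrows peaks and can expose linked loci whose opposing effects cancel. It may not add loci in every cross, so save some first-round spores to sort alongside as a check.
- In month three, sort three independent cultures, collecting at least 10,000 cells from each 5% tail plus an unsorted control. Gate on singlets and on fluorescence relative to size, or you'll map clumping and cell size. Regrow briefly and sequence to about 100x.
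- In month four, count alleles at parental SNPs and run MULTIPOOL or QTLseqr. Keep peaks that recur across replicates, expecting intervals of tens of kilobases.

If the regrown tails barely differ, sort them again before sequencing. If clumping or sorter access defeats you, measure a few hundred segregants individually and pool the extreme 15% at each end. Test sporulation and flocculation in week one, since those most often derail wild strains.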